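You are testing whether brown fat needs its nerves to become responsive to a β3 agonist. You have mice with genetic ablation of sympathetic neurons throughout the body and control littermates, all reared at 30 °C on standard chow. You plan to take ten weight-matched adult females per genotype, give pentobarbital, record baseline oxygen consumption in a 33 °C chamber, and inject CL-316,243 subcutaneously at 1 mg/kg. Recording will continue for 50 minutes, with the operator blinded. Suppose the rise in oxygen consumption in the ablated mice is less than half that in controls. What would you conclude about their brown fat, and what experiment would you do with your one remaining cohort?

We first put a mouse without sympathetic nerves under pentobarbital, which depresses its circulation and breathing. Controls retain some ability to defend their blood pressure, while ablated animals have much less. The 33 °C chamber should largely prevent unequal cooling, and rearing at 30 °C has minimized differences in cold recruitment. Weight matching and blinding take care of two more easy explanations.

Next we leave the agonist under the skin, where it needs blood flow to carry it away. Poor perfusion could delay absorption within our 50 minutes, although 1 mg/kg is generous enough to soften that concern. Once it arrives, it acts directly on adipocyte receptors, so the absence of noradrenaline release during the recording is no obstacle in itself.

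But the drug also reaches white fat, releasing fuel and provoking insulin secretion, and activated brown fat needs a large increase in blood flow to obtain its oxygen. Our ablation includes the nerves to the heart and vessels that support that flow. We then count oxygen only at the whole animal. Perfectly competent brown fat with an inadequate blood supply could therefore give us less than half the rise, as could fat that never acquired its thermogenic machinery.

Repeating this awake would remove the anaesthetic but retain the circulatory defect. Taking the tissue out removes both. Digesting and washing it could selectively discard fragile, lipid-laden cells, possibly the very ones most affected, so small intact pieces make the fairer comparison.

We can conclude that the whole-animal response is blunted, but a brown fat defect remains unproven. We should use the last cohort for respirometry on finely cut interscapular brown fat from both genotypes, measuring the CL-316,243 dose response, normalized to DNA because lipid content may differ. A persisting deficit would support a need for innervation, though not necessarily local, while a normal response would point outside the tissue.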